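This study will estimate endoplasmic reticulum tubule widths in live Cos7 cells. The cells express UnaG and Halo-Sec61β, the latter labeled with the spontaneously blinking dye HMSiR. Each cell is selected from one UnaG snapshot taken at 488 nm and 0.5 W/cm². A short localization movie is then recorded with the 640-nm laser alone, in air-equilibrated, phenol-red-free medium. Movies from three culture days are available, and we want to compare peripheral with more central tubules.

The choice of medium matters greatly when UnaG itself supplies the localizations under intense 488-nm light. In air, its bilirubin is photo-oxidized quickly, events are dim, and prolonged illumination can halt intracellular movement. Such recordings call for glucose oxidase and catalase together with bilirubin.

Here, UnaG contributes only one weakly illuminated snapshot. All localizations come from HMSiR under red light, and that dye blinks through a reversible ring closure that needs no additives. We will therefore retain the ordinary medium and analyze the existing movies as follows.

1. We will convert camera counts to photons using the measured offset and gain, and calibrate the pixel size.
2. We will detect and fit spots with identical settings throughout, rejecting overlapping or poorly focused emitters by criteria fixed in advance.
3. We will merge detections of the same molecule in consecutive frames, so that long events do not receive extra weight, and estimate localization precision for each region.
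4. We will correct stage drift and reconstruct short time windows, because tubule movement would otherwise increase apparent width.
5. We will make the routine check of cell health by comparing shape and network movement early and late in each movie, reporting any exclusions.
6. We will select straight, isolated segments away from junctions, using one distance rule to classify them as peripheral or central.
7. We will fit each transverse profile with a membrane-labeled tube model blurred by the local precision. This keeps higher background near the cell center from masquerading as greater width.
8. We will calculate the difference between regional medians within each cell, and report its average and uncertainty, accounting for culture day and showing each day separately.

Finally, we will repeat the calculation with shorter time windows. If the widths shrink appreciably, we will report that motion limits the estimate.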